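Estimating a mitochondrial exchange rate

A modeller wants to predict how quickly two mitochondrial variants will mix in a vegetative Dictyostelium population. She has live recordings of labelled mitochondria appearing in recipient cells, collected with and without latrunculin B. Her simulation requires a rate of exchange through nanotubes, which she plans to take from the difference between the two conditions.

Such recordings capture exchange through tubes plus other routes, and both conditions contain tubes. In Dictyostelium, 10 µM latrunculin B multiplies them roughly 25-fold despite disrupting F-actin, possibly through microtubule support. They also form in 5 µM latrunculin A. Her rate could therefore come out negative.

Remeasure the background in 50 µM cytochalasin D and subtract it from the DMSO-matched vehicle rate. Because evidence is limited, verify by live imaging that cytochalasin leaves no tubes, even alongside latrunculin B. Enter the difference as cytochalasin-sensitive exchange, which may include engulfment.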